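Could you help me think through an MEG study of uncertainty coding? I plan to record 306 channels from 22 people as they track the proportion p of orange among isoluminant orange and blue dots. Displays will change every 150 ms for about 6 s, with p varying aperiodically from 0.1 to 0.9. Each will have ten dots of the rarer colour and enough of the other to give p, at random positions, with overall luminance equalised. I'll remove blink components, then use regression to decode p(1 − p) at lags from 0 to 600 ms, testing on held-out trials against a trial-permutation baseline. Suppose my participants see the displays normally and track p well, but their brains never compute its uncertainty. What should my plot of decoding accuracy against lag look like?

Consider what a patch of visual cortex receives. Every 150 ms, a new scatter of edges lands on its receptive fields. At p = 0.5 there are 20 dots, at 0.2 or 0.8 there are 50, and at 0.1 or 0.9 there are 100. Meanwhile, p(1 − p) falls from 0.25 to 0.16 to 0.09. Your uncertainty variable is therefore almost a mirror image of total dot number, and neurons responding only to density or contrast will carry it.

Could equalising luminance hide that? It would have to equalise the cortical drive, but matching mean light leaves a fivefold range in dot number, with accompanying differences in edges and coloured area. Adaptation over six seconds will shrink the responses, but these cells still receive fresh positions and unpredictable density jumps with every display, so they should keep signalling the differences. The dot-number response will generalise to held-out trials, while permutation destroys its alignment with your labels, so it will beat your baseline.

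I would expect a clear hump even with no uncertainty computation. Roughly, accuracy should sit at chance for the first 50 ms, peak around 100 to 200 ms and fade over the next few hundred, with some smearing if successive p values are correlated.

Before recording, vary total dot number independently of p, and include number, coloured area and contrast energy as competing regressors. Regression alone cannot rescue the present displays, because dot number determines p(1 − p). Model local colour mixing too, since it also peaks at p = 0.5.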